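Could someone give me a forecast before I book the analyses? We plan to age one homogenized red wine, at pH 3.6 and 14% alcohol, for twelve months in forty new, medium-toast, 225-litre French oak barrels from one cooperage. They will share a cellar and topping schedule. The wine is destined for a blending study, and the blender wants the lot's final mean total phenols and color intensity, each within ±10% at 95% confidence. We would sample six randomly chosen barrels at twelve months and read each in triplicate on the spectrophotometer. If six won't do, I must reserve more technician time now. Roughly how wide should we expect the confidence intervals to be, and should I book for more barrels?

Starting with one homogenized wine removes the largest source of variation, and sharing a cooperage, toast, cellar and topping schedule removes much of the rest. What remains is mostly differences in wood extraction and oxygen entry between barrels.

Oak extraction can vary considerably, but it adds only a small amount to a red wine's large pool of grape phenols. In tiny casks it would count for more, whereas at 225 litres I would expect total phenols to have a standard deviation of around 2 to 4% of the mean.

Color is more sensitive, because oxygen and sulfur dioxide affect both pigment formation and bleaching. Modest oxygen exposure stabilizes color, while much more eventually browns the wine and drops pigment out. In the first weeks, barrels could differ in how quickly they change, and over several years the leakier ones could drift away. Twelve months with regular topping should lie in the calmer stretch between, so I would expect a standard deviation of about 4 to 7%. Neither your pH nor your alcohol is extreme enough to alter that.

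With six barrels, the 95% margin is 2.57 times the standard deviation divided by the square root of six. Sampling six out of only forty trims that by about 8%, leaving a margin almost equal to the standard deviation itself. You therefore meet the target unless the sampled barrels vary by more than about 10%. Three barrels would more than double the margin, while twelve would buy precision the blender has not requested. Triplicates reduce reading noise, but each barrel's average still counts as one observation.

I would book for six, expecting intervals of roughly ±3% for total phenols and ±5 to 6% for color intensity. Just draw and clarify all six samples the same way, before any topping or sulfur addition, so that haze and fresh bleaching do not inflate the spread. I am very confident for phenols and reasonably confident for color.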